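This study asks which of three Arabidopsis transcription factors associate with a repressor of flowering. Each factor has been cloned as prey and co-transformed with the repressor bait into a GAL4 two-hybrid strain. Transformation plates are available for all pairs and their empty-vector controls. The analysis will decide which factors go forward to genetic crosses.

We will patch 100 colonies individually per pair and per empty-vector control, recording the fraction of viable colonies that activate the reporters. Genuine partners may activate only about 5–20%, so a handful can miss them and pooling conceals their frequency. A factor will advance if it exceeds both controls by Fisher's exact test in two independent transformations, even when most colonies fail. Zero responders will mean "not detected", with a 95% upper bound of roughly 3%. How commonly partners behave this way is unknown, and our counts will show whether these do.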